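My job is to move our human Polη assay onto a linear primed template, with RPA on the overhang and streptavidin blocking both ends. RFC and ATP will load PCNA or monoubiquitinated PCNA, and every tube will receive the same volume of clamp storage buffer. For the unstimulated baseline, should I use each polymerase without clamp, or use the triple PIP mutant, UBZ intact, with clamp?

Salt carried in with the clamp would be my first worry, but the buffer is matched throughout.

What bothers me is treating "cannot bind the partner" as equivalent to "partner absent". Those are different states whenever the partner stays on the substrate. It may then stand in the enzyme's path, and a control meant to mark zero effect will sit below zero.

The streptavidin is there to stop the ring sliding off, so my mutant will probably face a clamp near the primer end. If that depresses its signal, using it as the denominator will inflate every stimulation I report. Even a variant that gains nothing could appear responsive.

On RPA-coated circles, Polη lacking all three PIP boxes does extend less with either clamp than with none, most likely because loading obstructs the primer. The UBZ rescues nothing unless a box remains. I can't assume the same result on this linear DNA, but I have good reason to check.

I'll use each protein's own no-clamp lane as its baseline, with enough signal to show a fall. Wild type and triple mutant will each get all three conditions, on the new template and on circles. I'll divide the fractions extended beyond a fixed length by that baseline. If the inhibition carries over, both mutant ratios should be below one, and I won't reject the protein for it.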